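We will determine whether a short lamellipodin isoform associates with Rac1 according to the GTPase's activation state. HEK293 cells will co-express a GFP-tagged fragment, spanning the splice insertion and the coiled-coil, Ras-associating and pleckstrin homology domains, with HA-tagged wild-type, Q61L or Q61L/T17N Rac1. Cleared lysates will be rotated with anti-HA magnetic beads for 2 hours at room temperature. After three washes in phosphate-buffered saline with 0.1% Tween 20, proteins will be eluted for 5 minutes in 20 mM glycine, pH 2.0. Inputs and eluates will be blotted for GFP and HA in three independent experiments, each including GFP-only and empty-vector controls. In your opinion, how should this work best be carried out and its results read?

I want to know what separates these three baits besides their nucleotide state in the cell. Q61L hydrolyses GTP very poorly, so it should remain active through the incubation. Wild-type Rac1 hydrolyses GTP within minutes to tens of minutes at room temperature, and faster with lysate GAPs, so after two hours it will be mostly GDP-bound. Identical handling therefore doesn't preserve the baits equally. That makes wild type a largely inactive reference, but leaves the comparison with Q61L useful.

What about the double mutant? Although it retains Q61L, T17N disrupts the magnesium coordination needed for the active conformation, so I expect it to bind effectors poorly. It may also be less stable and less abundant. A severalfold shortage of bait is plausible and could mimic lost binding, and GFP-only and empty-vector controls would not correct for it. The planned HA blot of the eluates does reveal it, provided antibody light chain near 25 kDa isn't mistaken for Rac1.

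I also wonder whether the fragment's PH domain could bring it down on membrane remnants with prenylated Rac1, since active Rac1 is more membrane-associated. Thorough detergent lysis and clearing should make this minor, although a bridging protein remains possible in any co-immunoprecipitation.

I'd keep the design, lysing in about 1% non-ionic detergent with protease inhibitors and 5 to 10 mM magnesium chloride, avoiding excess EDTA, washing quickly and neutralising the eluates promptly. I'd adjust DNA amounts to obtain similar bait levels, confirm comparable fragment inputs, and divide background-corrected GFP by HA in each eluate. Stronger recovery with Q61L than with both the double mutant and wild type, with clean controls, would support activation-dependent association, and weak wild-type binding would fit that reading. Similar recovery above background with all three would indicate state-independent association. Either conclusion concerns this fragment in lysate, and direct binding would require purified proteins loaded with GDP or GTPγS.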